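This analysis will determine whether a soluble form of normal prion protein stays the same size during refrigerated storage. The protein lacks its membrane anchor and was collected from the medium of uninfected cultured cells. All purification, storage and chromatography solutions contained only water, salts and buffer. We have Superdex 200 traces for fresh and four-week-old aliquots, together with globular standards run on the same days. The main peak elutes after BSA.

We will assign apparent sizes from the standard curve. That approach can fail for detergent-treated prions, which seem to bind the matrix until micelles release them near BSA, where the micelles may also dominate scattering. Sedimentation is then needed to distinguish the large multimers typical of late disease from the small oligomers possible early or after amplification. Reports are mixed, so such preparations should be checked individually. Our protein is soluble, comes from uninfected cells and has never met detergent, so that mechanism is absent.

For each standard, we will calculate Kav = (elution volume − void volume) / (bed volume − void volume) and regress it on log mass. Each aliquot will be read against its own day's curve. Masses will be reported as apparent, because any glycans and the flexible amino terminus enlarge the protein's effective size.

We will then compare peak position, total area and the proportion eluting ahead of the main peak. If all three agree within injection repeatability, we will report no detectable size change over four weeks.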